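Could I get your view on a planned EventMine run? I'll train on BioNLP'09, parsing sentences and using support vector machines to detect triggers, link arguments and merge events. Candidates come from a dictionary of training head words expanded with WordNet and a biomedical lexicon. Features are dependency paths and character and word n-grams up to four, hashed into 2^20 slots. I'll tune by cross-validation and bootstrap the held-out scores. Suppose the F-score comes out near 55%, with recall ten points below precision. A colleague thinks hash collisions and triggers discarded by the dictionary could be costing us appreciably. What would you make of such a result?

An F-score of 55% with a ten-point gap implies precision near 60% and recall near 50%. The question is how much of the missing half either shortcut could explain.

The hash table has about a million slots. Dependency paths and n-grams could generate roughly one to several million distinct features, so many will share a slot. However, each example activates only roughly hundreds to a few thousand. Two unrelated examples with 1,000 features each would share about one slot by accident, against tens or hundreds of real matches between similar examples. Most features are rare and carry little weight, and the informative ones are redundant. Even among 10,000 important features, only about 1% would collide with another important one. The likely cost is a fraction of a point.

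The dictionary imposes a real ceiling, since a discarded trigger cannot be recovered. However, these events rely heavily on recurring words such as expression, binding and induce, and the expansion adds variants. If roughly 5–10% of true triggers were excluded, recovering them at the existing success rate would add about three to six points of recall. That is optimistic, because unseen words are the hardest to classify and admitting them adds false positives. The net gain in F-score would probably be a point or two at most. Much larger losses arise from ambiguous triggers, parsing errors, arguments in other sentences and nested regulation events, where one wrong component spoils the whole event.

The result should be taken at face value as a credible, competitive score for this kind of system on BioNLP'09, assuming the usual approximate span and recursive matching. Recall trailing precision is normal, and neither shortcut is likely to cost much. The run can proceed as planned, with the dictionary built from the training portion of each fold and later effort directed at regulation and binding arguments.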